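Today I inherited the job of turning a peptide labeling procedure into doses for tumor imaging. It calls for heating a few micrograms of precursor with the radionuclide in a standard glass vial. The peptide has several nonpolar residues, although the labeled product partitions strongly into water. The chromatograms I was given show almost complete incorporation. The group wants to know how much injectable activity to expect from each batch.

I'm tempted to quote the labeling yield minus a little for handling, but those traces say nothing about how much leaves the vial. At this mass, nonpolar residues can hold over 80% on the glass, however water-loving the whole complex is. That figure is thinly supported, so I'll check it, but meanwhile I'll promise less than a fifth.

I'll run silanized vials at 5, 15 and 30 μg, plus an untreated one, with our real volume and heating. Counting the liquid and the empty vial will show where the activity went. My recovery is what I withdraw, corrected for decay, over what I put in. Multiplying starting activity by recovery, purity and the decay factor gives the group its answer.

Will the additional peptide block the tumor? It might not, since a moderate amount can give better uptake than almost none. I'll calculate molar activity as MBq per nmol, find our useful range by biodistribution, and note the mass each animal gets. Then I'll confirm at full scale a formulation in that range that recovers reliably.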